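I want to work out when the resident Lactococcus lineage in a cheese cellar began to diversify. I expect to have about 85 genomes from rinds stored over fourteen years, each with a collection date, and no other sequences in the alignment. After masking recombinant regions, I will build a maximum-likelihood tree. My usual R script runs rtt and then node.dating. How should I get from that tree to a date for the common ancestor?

With no outgroup in the alignment, my tree will be unrooted, and rtt would choose the root by root-to-tip regression. That is the weak step. On simulated strict-clock trees from constant-size populations, my usual pipeline misplaces the root often enough to fail diagnostics roughly 20-40% of the time, although the clock model is correct. Cellar bacteria may give different rates, so I will treat this as a risk to check.

Borrowing a published substitution rate is no answer, because even the true rate leaves the excess failures in place. BactDating, treedater and LSD fail about 5% of the time or less under the same conditions. I will take BactDating as a complete package and let it find the root.

Then I will run posterior predictive and residual checks in DiagnoDating, using posterior trees for the residuals so that I don't falsely reject a point estimate. To see whether rooting matters for my date, I will run node.dating with each root, keeping the settings identical, and compare root positions, diagnostics and the ancestor's age.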